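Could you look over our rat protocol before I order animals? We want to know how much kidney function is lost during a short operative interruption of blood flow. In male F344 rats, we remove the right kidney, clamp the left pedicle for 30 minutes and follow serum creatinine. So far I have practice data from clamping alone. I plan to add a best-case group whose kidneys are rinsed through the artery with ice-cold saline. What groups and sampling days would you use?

Give your best-case group histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C. Cold saline can cause worse, longer-lasting injury than leaving the kidney warm and full of blood, which is a mild insult at 30 minutes. Saline at 15 °C is similarly harmful, so the fluid is what needs changing.

Run sham, clamp-only and vessel incision and repair without flushing, plus saline and HTK each at 4 and 15 °C. Keep all ischemia times equal.

Measure creatinine and urea at baseline and on days 1, 3 and 5. Score tubular necrosis on those postoperative days, expecting the clearest separation on days 3–5. Shams should stay normal, and clamp-only rats should be recovering by day 3.

From a pilot, estimate the day 1 creatinine difference between saline and clamping, d, and its standard deviation, s. Use 16(s/d)² + 1 rats per group, plus losses, for 80% power at two-sided α = 0.05.

The evidence is thin and laboratories disagree, so confirm the saline effect in that pilot. HTK is not established as better than no flush.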